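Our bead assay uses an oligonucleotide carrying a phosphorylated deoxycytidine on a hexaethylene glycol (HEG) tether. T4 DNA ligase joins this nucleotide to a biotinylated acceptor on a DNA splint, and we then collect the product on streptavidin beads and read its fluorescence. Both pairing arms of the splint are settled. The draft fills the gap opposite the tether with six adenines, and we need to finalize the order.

1. Replace the six adenines with two thymidines. Unpaired bases must fit within the tether's reach or loop out. HEG typically spans about 19 Å, which matches two stacked bases. Six span about 29 Å, beyond even its fully extended 24.5 Å.

2. If the gap must stay long, use thymidines. Stacked adenines resemble a helix, but their stiffness probably holds the junction apart, whereas thymidines can loop out. At six bases, expect thymidines to give tens of times more product.

3. Ligate at 20°C with 3.3 µM substrate, 4 µM ligase, and 1.25 equivalents each of splint and acceptor. Keep ATP at or below 33 µM, since more strands the adenylated intermediate.

4. Follow a time course on a denaturing gel before adding beads, because dim beads cannot distinguish poor ligation from poor binding. Include a mismatched splint, which should give roughly a hundredth as much product.

5. Try one and three thymidines as well. These rules come from one short model junction, and looping is inferred, so confirm the choice with your construct.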